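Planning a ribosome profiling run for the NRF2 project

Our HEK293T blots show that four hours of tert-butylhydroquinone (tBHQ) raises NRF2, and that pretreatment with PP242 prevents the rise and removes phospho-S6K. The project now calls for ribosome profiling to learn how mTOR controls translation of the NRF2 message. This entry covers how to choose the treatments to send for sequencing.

Book the run only after an independent way of inhibiting mTOR has reproduced the block. In HEK293T cells, PP242 can prevent NRF2 induction while Torin1, rapamycin and starvation spare it, so you could end up profiling an off-target effect. Neither NRF2's rapid turnover nor the missing phospho-S6K band excludes this.

1. Set up vehicle, PP242, Torin1, rapamycin, and serum and amino acid starvation, each with and without four hours of tBHQ. Torin1 is the essential arm because it inhibits the same active site with different chemistry. Rapamycin spares acute mTORC2 activity and much 4E-BP1 phosphorylation.

2. Give all plates the same oxygen, since hypoxia can itself weaken induction by electrophiles.

3. Start at 250 nM Torin1 and 20–100 nM rapamycin. Blot NRF2, phospho-S6K and phospho-4E-BP1, plus phospho-AKT Ser473 if mTORC2 is at issue. Titrate PP242 and Torin1 to equal marker suppression, so that unequal inhibition cannot explain a difference.

4. Normalize NRF2 to loading and subtract the value without tBHQ from the value with it. Test each treatment's induction directly against vehicle's, because separate significance calls do not establish a difference.

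5. Decide on the run. If only PP242 blocks induction, record a probable off-target effect and drop the mTOR profiling design. If Torin1 also blocks it, seek genetic confirmation and include Torin1 in the run. Until then, write only that PP242 prevented induction, possibly independently of mTOR.

6. Before ordering libraries, apply 10 μM MG-132 or 2 μM MLN4924 for three to four hours, with and without PP242. Normal NRF2 accumulation argues against reduced synthesis, leaving little reason to profile. Reduced accumulation, like reduced global translation, would not identify the target.

The off-target interpretation rests on limited blotting in one line, with no genetic confirmation or known alternative target. Results elsewhere are mixed, so let your own tBHQ comparison decide.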